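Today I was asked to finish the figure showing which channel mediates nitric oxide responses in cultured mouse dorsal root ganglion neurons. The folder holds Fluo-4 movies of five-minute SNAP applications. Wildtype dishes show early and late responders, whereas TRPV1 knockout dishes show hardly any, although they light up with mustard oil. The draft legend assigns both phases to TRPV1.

That legend has to wait. Deleting TRPV1 can cripple TRPA1's late SNAP response while leaving strong mustard oil effective. I will give wildtype cells 1 µM BCTC three minutes before SNAP and compare counts and amplitudes. If this TRPV1 blocker removes only the early phase, I will test the late phase with the TRPA1 blocker AP-18 at 100 µM, then try rescuing knockouts with 100 µM forskolin plus 50 µM m-3M3FBS for ten minutes. Evidence is sparse and varies across labs and agonists (lidocaine responders mostly remain), so our cultures must decide.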